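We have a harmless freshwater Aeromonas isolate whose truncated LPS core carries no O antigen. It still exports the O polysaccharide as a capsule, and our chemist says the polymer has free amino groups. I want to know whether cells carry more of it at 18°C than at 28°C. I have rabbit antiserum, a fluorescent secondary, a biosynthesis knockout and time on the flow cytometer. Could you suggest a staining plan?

Fix the cells before their first wash. With no LPS anchor, the polymer may come off during ordinary live staining, so an apparent temperature effect could reflect handling. Although formaldehyde reacts with amino groups, that reaction probably helps here by cross-linking the capsule in place.

Pellet mid-log cultures once, gently. Resuspend at 2 × 10^7 cells/mL in PBS containing 0.5% formalin, without Tris, glycine or BSA, and agitate overnight at room temperature. Wash, then add titrated antiserum for one hour at 4°C. Wash in PBS with 1% BSA and add secondary for one hour on ice. Wash again, post-fix in 4% formalin in PBS for 20 minutes on ice, and acquire. Subtract each secondary-only mean from the corresponding stained mean.

Support for this approach comes from a single polymer, so first stain several independent cultures both live and fixed, including the knockout and preimmune serum under each treatment. Adopt fixation if the specific signal becomes stronger and steadier while those controls remain negative. If the signal drops, suspect epitope damage and shorten the fixation.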